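A hurried analyst might decide that lipopolysaccharide wipes out mouse blood stem cells within hours. Their numbers actually hold steady. They turn down the surface protein CD201, and any count requiring it passes over them.

Similarly, when the brain's microglia develop without the actin regulator Arp2/3, some lose much of their identifying marker, CD11b, for unknown reasons. Routine selection risks rejecting the most altered cells. In both cases, responding makes a cell harder to detect.

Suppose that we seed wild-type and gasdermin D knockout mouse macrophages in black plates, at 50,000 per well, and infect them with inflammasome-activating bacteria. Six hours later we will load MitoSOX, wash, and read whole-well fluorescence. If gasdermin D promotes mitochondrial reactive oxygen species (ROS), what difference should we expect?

Here too, the response can remove cells from the measurement, leaving the least affected to represent everyone. Wild-type macrophages form gasdermin pores and burst, while knockouts persist. Half as many cells, each twice as bright, give the same total, so the genotypes may read alike and falsely suggest that gasdermin D is irrelevant.

No change of marker can retrieve a burst cell, so rupture must be prevented. Run both genotypes, infected and uninfected, with and without 5 mM glycine, which suppresses rupture but leaves the pores working. Add it an hour before infection and maintain it through reading. Confirm that wild-type release of lactate dehydrogenase, a measure of lysis, falls to about the knockout level. If the hypothesis holds, expect higher wild-type ROS to emerge in the glycine wells.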